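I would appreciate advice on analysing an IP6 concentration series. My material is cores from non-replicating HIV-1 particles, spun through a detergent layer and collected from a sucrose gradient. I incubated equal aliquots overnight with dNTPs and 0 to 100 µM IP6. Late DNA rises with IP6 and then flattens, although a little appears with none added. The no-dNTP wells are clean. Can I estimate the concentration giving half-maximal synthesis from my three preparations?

Yes, an ordinary dose-response analysis will do. Late DNA without IP6 deserves suspicion when enveloped particles have been opened with little melittin, under roughly 2.5 µg/mL at 50 nM capsid protein. The tentative explanation is that surviving membrane stabilizes the core. Your cores lost their envelopes in the detergent layer, so a melittin titration would add nothing.

1. Convert the qPCR values to copies, subtract any no-dNTP background, and normalize to capsid input.
2. Fit each preparation to Y = B + (T − B) × C^h / (E^h + C^h). Here Y is late DNA, C is added IP6, B and T are the bottom and top of the curve, h is the slope coefficient, and E is the half-maximal concentration.
3. Leave B free, since your small unsupplemented signal depends on dNTPs and represents real synthesis.
4. Confirm that your concentrations bracket E, then report its geometric mean and range across the preparations.

Describe the result as the added IP6 needed for half-maximal stimulation of isolated cores in your buffer.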